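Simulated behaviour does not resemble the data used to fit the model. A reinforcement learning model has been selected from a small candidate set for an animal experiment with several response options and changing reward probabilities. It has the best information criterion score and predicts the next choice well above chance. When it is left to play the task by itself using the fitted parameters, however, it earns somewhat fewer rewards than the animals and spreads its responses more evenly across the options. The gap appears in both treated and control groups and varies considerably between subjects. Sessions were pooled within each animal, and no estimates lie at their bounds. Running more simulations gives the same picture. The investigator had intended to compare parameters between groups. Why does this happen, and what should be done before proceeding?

Most likely the model is missing choice persistence. Animals often repeat responses regardless of reward. One-step prediction conceals this because the model is continually given the animal's real history, whereas in free simulation it drifts off good options. Winning on an information criterion only makes it the best of your candidates.

I would check these in order:

1. Compare real and simulated run lengths and stay probabilities after wins and losses. If animals repeat more after both, add a decaying choice trace. Try this even if you already have a previous-choice bonus, since repetition can reach back several trials. Let both the trace's weight and its update rate differ between groups, or a treatment effect on persistence could mask or mimic one on exploration.
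2. Look at returns to abandoned options. If the model revisits them too often, let unchosen values decay.
3. If the excess switching follows losses specifically, try separate learning rates for rewarded and unrewarded trials.
4. Plot the gap by session and subject. Pooling engaged and disengaged periods can lower the fitted inverse temperature, so allow session variation or a lapse rate.

Make sure the simulations use each animal's actual schedule rules and session resets. Then refit hierarchically, simulate again, and check reward rate, choice spread and adaptation after probability changes. Confirm parameter recovery at your trial counts.

Hold off comparing groups until then, because omitted processes can bias parameters even when both groups show the gap. If no model reproduces the behaviour, compare the behavioural measures directly and report only parameter effects that survive across plausible models.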